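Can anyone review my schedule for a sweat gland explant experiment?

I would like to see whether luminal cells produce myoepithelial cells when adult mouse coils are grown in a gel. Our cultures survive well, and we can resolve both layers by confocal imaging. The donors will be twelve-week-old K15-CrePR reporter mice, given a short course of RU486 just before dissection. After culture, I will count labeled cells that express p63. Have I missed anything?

The cells that K15-CrePR marks appear to depend on the animal's age at dosing. During gland morphogenesis it favors luminal cells, but in adults even a two-day course also marks myoepithelium. Your explants could therefore contain labeled p63-positive cells before culture begins, creating the appearance of bipotency.

Keep twelve weeks as the harvest age, but move RU486 to daily doses on postnatal days 5–9, piloting the amount for pups. Give none afterward, including in the medium.

Stain paws for K8 and p63 at day 22. In each mouse's stacks, divide labeled myoepithelial cells by total labeled coil cells. You want almost zero, with luminal labeling well above vehicle. If that fails, reduce the pup dose or validate a different driver. Also fix some coils on dissection day, and culture coils from separately housed vehicle litters. Consider conversion only if the final labeling exceeds what preexisting label and leak could produce.

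Not every lab finds the same age effect, so test a few adult-induced donors with the identical reporter alongside the early group.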